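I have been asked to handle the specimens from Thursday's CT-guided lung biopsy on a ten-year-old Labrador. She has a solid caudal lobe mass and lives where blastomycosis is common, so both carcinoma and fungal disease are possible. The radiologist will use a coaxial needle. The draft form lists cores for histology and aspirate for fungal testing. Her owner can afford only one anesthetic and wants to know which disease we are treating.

I want pathology to see some aspirate too, since cores can miss tumor that suction collects. After coring, we will attach a 10 mL syringe to the introducer and aspirate before withdrawing. I will keep microbiology's share unfixed and put the rest in formalin for a cell block, even if the cores look convincing. Malignancy in either counts.

In people, the block is weaker alone, but adding it may roughly halve missed cancers. That evidence is thin and may not carry over to dogs, so I will log both results against her final diagnosis.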